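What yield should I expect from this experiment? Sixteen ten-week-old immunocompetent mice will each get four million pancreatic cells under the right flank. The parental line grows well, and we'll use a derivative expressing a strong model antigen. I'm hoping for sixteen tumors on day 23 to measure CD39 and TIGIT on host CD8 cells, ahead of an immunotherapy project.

**Best answer:** What makes your response easy to track also makes its target conspicuous. A conspicuous newcomer can be eliminated before gaining a foothold, so the behavior of an unmarked version is a poor guide.

Your added antigen invites an early CD8 attack that the parental line may escape. You could get smaller tumors and fewer than sixteen, although only a pilot will tell you how many.

In that pilot, compare an isotype control with 200 µg of depleting anti-CD8, given intraperitoneally on inoculation day and never repeated. This can bring take to every mouse. You might expect it to empty your flow plots, but CD8 cells rebound by about week three, enter tumors in large numbers and carry exhaustion markers. The likely reason is that returning cells still find antigen. Make sure they have reappeared in blood before harvesting.

For the therapy project, normal counts won't guarantee normal responses. Transient interference at implantation can stop radiation plus anti-CTLA4 from curing mice, though nobody should assume the outcome for the untested three-week wait after anti-CD8. Run undepleted treated controls and add CD103 to your panel.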